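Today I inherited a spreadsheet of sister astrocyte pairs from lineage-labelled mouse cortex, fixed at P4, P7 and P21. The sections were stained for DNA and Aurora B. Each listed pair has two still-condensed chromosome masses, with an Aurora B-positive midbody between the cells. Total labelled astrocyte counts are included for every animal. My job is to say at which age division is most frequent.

Could any of these be old neighbours? That would worry me if adjacency alone defined a pair, since maturing sisters separate less and stay commonly paired after proliferation fades. Here, though, condensed chromosomes and a midbody place every entry at the end of mitosis. Sisters that finished dividing days ago cannot qualify.

I can use the counts as they stand. For each mouse, I will count each pair as one division, divide by labelled astrocytes scored, and compare that index across ages, with uncertainty based on animals.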